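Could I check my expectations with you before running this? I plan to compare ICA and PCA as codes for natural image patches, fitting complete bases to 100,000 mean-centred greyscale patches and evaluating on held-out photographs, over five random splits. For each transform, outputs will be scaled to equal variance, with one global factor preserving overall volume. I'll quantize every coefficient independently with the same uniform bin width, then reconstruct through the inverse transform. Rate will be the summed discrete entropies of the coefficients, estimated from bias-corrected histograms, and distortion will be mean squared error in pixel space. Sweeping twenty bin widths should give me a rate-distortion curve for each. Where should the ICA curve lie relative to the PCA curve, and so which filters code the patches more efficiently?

The step to think about is scaling the outputs to equal variance. It turns PCA into whitened PCA, and ICA is just a rotation of that. With fine bins, each coefficient acquires roughly independent error of variance Δ²/12, and pixel error is that variance times the summed squared lengths of the synthesis vectors. Rotation leaves this sum unchanged, so your two codes have essentially the same distortion at a given bin width. ICA has sparser marginals and hence lower entropy, so it wins on rate.

But does that ranking survive a different scaling? Preserving volume preserves the size of the quantization cells without preserving their shape, and squared error depends on shape. Whitening stretches the cells in pixel space along the high-variance, low-frequency directions. Orthonormal PCA, with the same bin width on unscaled coefficients, keeps them cubic. At high rate, whitening costs half the base-two logarithm of the ratio of the arithmetic to the geometric mean of the eigenvalues, in bits per coefficient. For the steep spectra of natural images, that is roughly a bit, whereas ICA's entropy advantage is roughly a tenth of a bit. The convention therefore matters much more than the difference you are measuring.

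You can improve ICA by normalizing its basis vectors in pixel space, but they remain non-orthogonal, so its cells stay skewed. PCA can shed the whole penalty, while ICA cannot.

As planned, expect the ICA curve to lie slightly below the PCA curve, most predictably at fine bin widths. That would not show that ICA filters code more efficiently, because you have handicapped PCA. Add orthonormal PCA and ICA with unit-length basis vectors, dropping the null direction if you subtract each patch's mean and coding that mean identically throughout. I expect orthonormal PCA to lie clearly below both ICA curves, making it the more efficient code for pixel mean squared error.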